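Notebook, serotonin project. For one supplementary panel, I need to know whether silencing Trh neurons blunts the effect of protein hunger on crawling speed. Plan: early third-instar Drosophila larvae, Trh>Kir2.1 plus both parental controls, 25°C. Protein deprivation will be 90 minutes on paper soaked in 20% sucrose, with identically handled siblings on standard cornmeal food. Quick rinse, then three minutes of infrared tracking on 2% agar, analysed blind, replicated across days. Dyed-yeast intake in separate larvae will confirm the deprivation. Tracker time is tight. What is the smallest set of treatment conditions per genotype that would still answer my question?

The result I need is an interaction, with the deprived-versus-fed speed difference smaller in Trh>Kir2.1 than in both parents. That takes at least two conditions per genotype, and two suffice only if protein is what separates them. At present, my groups also differ in substrate and sugar exposure.

The sucrose is there to supply calories, but 20% is nearly 0.6 molar, well above haemolymph osmolarity. Ninety minutes lying in it and eating it could cause water loss and a sugar load, either of which might change crawling. A rinse would undo neither. Wet paper also gives larvae nothing to burrow into. Since serotonin influences feeding, stress responses and locomotion, silencing could blunt a response to any of this and give exactly the interaction I am hoping for. Dyed yeast would show that the larvae want protein without showing that this is why their speed changed.

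Kir2.1 itself may shift baseline speed, having been expressed throughout development. Each genotype has its own fed reference, though, so I can see that and compare proportional changes without another arm. Rinsing and transfer to agar will arouse the animals, but equally across groups. Developmental drift also seems negligible over ninety minutes in early third instars, which are well short of wandering.

Only the mismatch between treatments needs fixing, and I can do that by replacing the fed group. Keeping cornmeal as a third condition would tell me what sucrose on paper does, which this panel does not ask. Yeast would bring odours and other nutrients, while free amino acids would add osmolarity, so intact soluble casein is the cleaner supplement.

I will run two conditions per genotype, paper with 20% sucrose and paper with the same sucrose plus casein, making six groups. The planned dyed-yeast assay moves to this pair, before any tracking, because the supplemented larvae might eat too little to stay sated. Provided their appetites separate, I am reasonably sure this answers the question.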